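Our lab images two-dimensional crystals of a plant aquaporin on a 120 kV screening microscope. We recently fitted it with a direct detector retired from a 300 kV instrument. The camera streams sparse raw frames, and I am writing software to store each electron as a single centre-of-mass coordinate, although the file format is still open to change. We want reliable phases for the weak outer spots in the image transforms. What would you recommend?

Let the format retain the footprints of large events. On such a sensor, 120 kV electrons often leave faint charge far from their entry point, probably by backscattering. This misplaces the centre of mass and weakens your outer spots relative to the noise.

Store sub-pixel centroids for events smaller than five pixels. For all others, store the N member pixels and render each with weight 1/N. This is the preferred option because it also damps their high-frequency noise.

If single coordinates prove unavoidable, save the brightest pixel of each large event and flag it. Before adding the large-event image to the small-event image, multiply its Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC), using half-map Fourier shell correlations at equal event counts.

The effect arises in the sensor, so it should carry over to crystals, but it has been characterised on just one model. Verify the size boundary and the ranking with a standard single-particle specimen before fixing the format.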